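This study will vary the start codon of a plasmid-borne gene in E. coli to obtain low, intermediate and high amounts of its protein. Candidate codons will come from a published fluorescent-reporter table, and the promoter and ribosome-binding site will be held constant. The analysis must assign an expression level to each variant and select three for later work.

Assign every level from measurements of the target protein itself. Reporter values cannot substitute, because strengths relative to ATG differ among plasmid-borne GFP, RFP and lacZ in E. coli. Even with matching upstream sequences, a codon that is silent in one gene can exceed GTG in another.

We will assay three sequence-verified clones per codon at a single growth phase, subtract background, and divide each mean by the ATG mean. Variants that reach the required levels will go forward. To fill any gap, we will randomize the start to NNN and screen for the missing level.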